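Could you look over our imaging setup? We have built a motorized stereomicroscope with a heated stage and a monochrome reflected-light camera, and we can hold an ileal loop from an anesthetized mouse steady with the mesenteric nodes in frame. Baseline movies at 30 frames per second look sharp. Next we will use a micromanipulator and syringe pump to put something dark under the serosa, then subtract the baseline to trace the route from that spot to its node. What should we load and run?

The customary load is 2% Evans blue or Chicago blue, but both spread too widely to tie one spot to one node. India ink and graphite offer contrast yet stay put without visibly draining, leaving your camera no route to follow.

Load black Chinese calligraphy ink, which remains local and reaches the node in seconds. Begin acquisition, deliver 10 µl subserosally, and keep the one-minute frame. AMI works, although the evidence is qualitative and limited to one brand per ink. Try your bottle on that ileal loop, and replace it if good pockets yield no dark node.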